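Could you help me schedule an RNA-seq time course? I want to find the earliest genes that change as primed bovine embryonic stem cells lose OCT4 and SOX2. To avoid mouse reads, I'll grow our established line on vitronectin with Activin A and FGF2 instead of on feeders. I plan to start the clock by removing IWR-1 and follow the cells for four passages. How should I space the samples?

Confirm your trigger first, or you could sequence cells that never lose either marker. Withdrawal works on feeders, but in your new conditions both markers can last four to five passages. Since labs report differing outcomes, pilot your line for five passages in four media: 2.5 µM IWR-1, 3 µM CHIR99021, both and neither. Count and stain at every split. CHIR99021 activates WNT and should remove the markers unless IWR-1 accompanies it. If withdrawal alone removes them, sample densely before that decline. Otherwise, use CHIR99021 without IWR-1 and describe the experiment as a response to WNT activation.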